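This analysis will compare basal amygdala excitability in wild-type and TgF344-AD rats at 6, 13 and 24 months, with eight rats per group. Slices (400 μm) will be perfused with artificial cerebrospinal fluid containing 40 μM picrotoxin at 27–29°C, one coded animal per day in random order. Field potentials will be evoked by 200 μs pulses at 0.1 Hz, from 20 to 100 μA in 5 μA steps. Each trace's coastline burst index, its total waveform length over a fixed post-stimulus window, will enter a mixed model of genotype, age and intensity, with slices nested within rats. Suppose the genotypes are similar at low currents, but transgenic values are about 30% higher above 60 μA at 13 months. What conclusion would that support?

I'll start with the current, which recruits axons, drives synapses and makes a population of neurons fire. With picrotoxin blocking GABA-A receptors, recurrent excitation can prolong that firing. The electrode records the summed voltage, and the coastline calculation adds up every rise and fall within the window.

That sum also collects noise and any stimulus artefact, so I wonder whether either could supply 30%. Extra noise should show most clearly at low currents, where the genotypes agree. An artefact does grow with current, but it would have to make up much of the trace and differ systematically by genotype. With coded animals in random order, that seems unlikely, especially if the window starts after it.

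Next I consider what gets left behind. Reducing a waveform to its length loses the distinction between larger spikes, more spikes and tighter synchrony. That limits the mechanism I can name, although each represents a stronger population response. Agreement at low currents also argues against a simple difference in recording gain, provided those responses are above noise.

Assuming the model supports the genotype-by-intensity effect, I would conclude that 13-month transgenic basal amygdala shows greater evoked network excitability under strong stimulation with GABA-A inhibition blocked. There is no evidence here of a lower threshold, and the result doesn't separate synaptic from intrinsic changes or demonstrate lost GABA-A inhibition or seizures in vivo. I would call it specific to 13 months only if the interaction with age supports that.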